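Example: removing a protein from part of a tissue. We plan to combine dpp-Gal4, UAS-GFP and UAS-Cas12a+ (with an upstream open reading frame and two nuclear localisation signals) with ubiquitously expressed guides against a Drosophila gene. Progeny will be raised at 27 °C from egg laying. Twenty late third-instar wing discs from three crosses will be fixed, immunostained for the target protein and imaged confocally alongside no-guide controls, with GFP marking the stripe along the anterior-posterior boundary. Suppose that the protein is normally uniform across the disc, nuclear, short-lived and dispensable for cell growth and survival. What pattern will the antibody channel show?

The obvious expectation is a dark stripe in an otherwise uniform field of stained nuclei, matching the GFP just anterior to the compartment boundary. The guides are everywhere, but the nuclease is made where Gal4 is active.

That match requires the cells expressing Gal4 now to be the only ones that ever did. GFP reports recent expression, whereas a mutation is permanent and inherited. In the young disc, dpp-Gal4 is active in a large share of anterior cells. As the tissue grows, many of their descendants end up beyond the range of Hedgehog from the posterior compartment and switch the driver off. At 27 °C from egg laying, there is ample opportunity for editing before they do. The upstream open reading frame lowers nuclease levels but does not restrict timing. Mutant cells then divide normally and soon lose the short-lived protein.

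The antibody channel will therefore show loss across much of the anterior compartment, especially in the pouch, extending well beyond the GFP stripe. Expect a fairly sharp edge at the compartment boundary, which these lineages do not cross, and an irregular anterior edge, with positive patches where cells escaped editing or retained in-frame alleles. The posterior compartment should stay essentially uniform, as should no-guide discs.

To confine loss more closely to the stripe, add tub-Gal80ts, raise the animals at 18 °C and shift to 29 °C late in larval development.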